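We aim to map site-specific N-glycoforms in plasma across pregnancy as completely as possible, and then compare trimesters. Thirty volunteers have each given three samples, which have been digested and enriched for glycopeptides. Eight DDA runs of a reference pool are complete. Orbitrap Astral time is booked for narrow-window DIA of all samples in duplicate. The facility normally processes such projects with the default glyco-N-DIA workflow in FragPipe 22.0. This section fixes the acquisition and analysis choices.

Search the DIA files directly in Byonic, deriving precursor mass and charge from MS1, and reserve the DDA library for quantification after an audit. The facility's usual workflow discards glycans lacking a UniMod identifier at export. Expect that to cost up to about half of the identifications, however many pool runs or candidate glycans are added.

**Acquisition.** Begin with m/z 955–1655 and adjust it to the pool's identifications. Use 3 Th windows, 4 ms injections and a normalized collision energy of 30%.

**Discovery.** Permit two precursors per scan, with mass errors of 10 ppm for precursors and 20 ppm for fragments. Apply a 1% false discovery rate per run and retain matches seen in both duplicates. The alternatives are much shallower: DIA-Umpire followed by MSFragger yields roughly a quarter as many matches, and passing DIA to MSFragger as DDA yields hardly any.

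**Library audit.** Search the pool's DDA runs and export the library before processing the cohort. Collapse accepted identifications and library entries to unique peptide-glycan pairs. Compute retention = exported pairs / identified pairs, in total and for each composition. Look up wholly absent compositions in the builder's UniMod table.

**Repair.** Try adding those compositions to the table, or move to a builder that takes any modification mass. Both options are untested, so audit again and verify that the recovered glycans receive quantities. Otherwise, take coverage from Byonic and state that the trimester comparison concerns a subset.

**Validation.** Examine Y ions and the monoisotopic peak for every headline glycoform. Two fucoses lie just 1.02 Da from one sialic acid, and oxidation imitates the hexose-fucose difference.

**Limits.** Support for this ranking is narrow, and the engines control errors differently. Compare both routes on the first duplicates, expecting some library hits to be absent from Byonic. A longer list does not guarantee correct glycans.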